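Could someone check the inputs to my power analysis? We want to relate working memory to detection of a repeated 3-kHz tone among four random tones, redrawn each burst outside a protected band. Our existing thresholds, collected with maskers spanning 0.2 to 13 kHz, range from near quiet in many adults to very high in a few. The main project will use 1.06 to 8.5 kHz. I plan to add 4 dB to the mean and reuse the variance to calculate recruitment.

Pilot the narrower masker before fixing your sample size, because neither your mean nor your variance is likely to transfer.

Adding 4 dB accounts for more tones per octave. However, your good listeners succeed by hearing the target as separate, and that becomes much harder when all the tones fall within three octaves around it. Budget for an average rise near 20 dB. People near quiet can deteriorate sharply while poor performers change little, so the spread might roughly halve. The differences you hope to explain could shrink, leaving you underpowered.

Measure quiet thresholds, then interleave both ranges in the same volunteers. Include a reference with identical tone count, level and timing, but with the tones within a third of an octave of the target. That is your first estimate of where narrow-range thresholds will land, so start the staircases above it. Repeat runs to estimate reliability, and base recruitment on the narrow-range variance and reliability.

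These rough sizes have limited support, so put your own pilot values in the calculation.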